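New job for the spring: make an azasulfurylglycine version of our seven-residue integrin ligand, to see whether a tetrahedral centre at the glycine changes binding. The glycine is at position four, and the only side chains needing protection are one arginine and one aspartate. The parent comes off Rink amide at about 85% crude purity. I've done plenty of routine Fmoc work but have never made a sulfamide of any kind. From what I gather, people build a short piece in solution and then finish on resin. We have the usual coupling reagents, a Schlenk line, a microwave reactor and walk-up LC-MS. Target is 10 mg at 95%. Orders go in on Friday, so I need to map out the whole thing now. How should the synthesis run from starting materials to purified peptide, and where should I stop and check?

I'd make residues three to five as an Fmoc tripeptide acid, then finish on Rink amide at 0.1 mmol. Give the sulfonyl-bound hydrazide nitrogen its own Fmoc, or the activated block may break apart and attach mainly its first residue. Allow about six weeks. I'm assuming arginine precedes the glycine and aspartate follows it.

Order 4-nitrophenyl chlorosulfate, 4-nitrophenol, hydrazine hydrate, Fmoc-OSu, Pbf-protected Fmoc-arginine, aspartate with alpha-allyl and side-chain tert-butyl esters, tetrakis(triphenylphosphine)palladium and phenylsilane. The allyl ester lets you free the acid while keeping everything else protected.

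- Make the sulfamidate on about 5 mmol. Add the amino ester, with excess nitrophenol and triethylamine, to two equivalents of chlorosulfate in dry dichloromethane at −78 °C. Warm, purify and check by NMR for symmetrical sulfamide.
- Prepare the arginine hydrazide cold with EDC/HOBt and barely over one equivalent of hydrazine, which is toxic and strips Fmoc in excess. Check for arginine lactam by LC-MS.
- Join the pieces with about one equivalent of triethylamine in dichloroethane, starting at 60 °C in the microwave for two hours. Pilot 50 mg, watching for Fmoc loss, then scale up and purify.
- Protect the nitrogen with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane, for one hour at 0 °C and 18 at room temperature, then purify. Pilot this and the next step, as your sequence may behave differently.
- Remove the allyl group with 5 mol% palladium and two equivalents of phenylsilane. Aim for 0.3 mmol of acid, clean by NMR and LC-MS, with both Fmoc groups intact.
- Couple 1.5 equivalents overnight with DIC/HOBt, without base. Try 10 mg of resin first and check a test cleavage for epimers and the deletion, 209 Da light after Fmoc removal. This is your most important stop, as a negative Kaiser cannot tell you what attached. Cap now, since piperidine removes both Fmoc groups.
- Add the last two residues at room temperature, keeping deprotections short and checking for aspartimide at 18 Da light and acylation of the freed nitrogen.
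- Cleave with 95:2.5:2.5 TFA/triisopropylsilane/water for two to three hours, confirming Pbf removal on a sample first. Precipitate, purify on C18, and confirm mass and purity.

If the protected block won't couple cleanly, try joining it to the C-terminal dipeptide amide in solution, or form the sulfamide last from the sulfamidate of residues five to seven, which avoids activating the block altogether.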